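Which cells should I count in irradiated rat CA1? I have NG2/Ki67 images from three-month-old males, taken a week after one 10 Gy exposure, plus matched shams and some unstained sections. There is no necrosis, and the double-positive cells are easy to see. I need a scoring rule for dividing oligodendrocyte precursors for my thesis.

Most people would start by keeping branched cells and discarding those on vessels. That removes pericytes, but dividing microglia can also be branched and NG2+, even without a lesion. Expect about eightfold more dividing microglia in your irradiated rats, which tends to exaggerate the precursor response.

Stain both groups for Ki67, NG2 and Iba1 together. In confocal stacks with roughly 0.5 µm steps, check which labels surround each Ki67+ nucleus. Tally Iba1+ cells separately as microglia or macrophages, regardless of NG2, and call only nonvascular NG2+/Iba1− cells presumptive precursors.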